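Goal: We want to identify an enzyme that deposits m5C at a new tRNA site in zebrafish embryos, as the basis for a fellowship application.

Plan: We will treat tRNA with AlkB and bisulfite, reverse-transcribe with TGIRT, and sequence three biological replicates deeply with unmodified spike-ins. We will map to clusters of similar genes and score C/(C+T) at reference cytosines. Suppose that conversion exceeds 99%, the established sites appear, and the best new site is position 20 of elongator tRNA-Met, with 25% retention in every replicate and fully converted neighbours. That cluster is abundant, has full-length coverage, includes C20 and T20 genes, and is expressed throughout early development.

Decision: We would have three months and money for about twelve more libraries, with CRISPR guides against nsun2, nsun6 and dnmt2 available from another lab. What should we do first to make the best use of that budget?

Our 25% comes from a cluster containing both C20 and T20 genes, so we do not yet know which molecules supplied the C reads. An ordinary U20 would read as T and merely dilute real methylation. But uridine at this position is commonly modified, usually to dihydrouridine and sometimes to acp3U. Dihydrouridine can open its ring under the alkaline conditions used for desulfonation, and TGIRT may misread either that product or a bulky modified uridine. Some T20 transcripts could thus be reported as C, and we would score them as protected cytosines although they never contained one there.

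The C20 transcripts offer a second route. Elongator tRNA-Met can carry m3C at this position in vertebrates, and any that escapes AlkB could resist conversion and yield some C calls without being m5C.

General underconversion is unlikely given our conversion rate, and fully converted neighbours argue against protection by local structure. Deep, full-length coverage and agreement among replicates make sampling noise implausible. None of this excludes a misread modification, however, which would be just as reproducible and just as confined to one base. Our unmodified spike-ins cannot reveal it, and recovering established sites shows only that we can detect real m5C.

Going straight to CRISPR could therefore use up the three months and all twelve libraries on three negative results that we could not interpret. We think the risk of an artefact is substantial, although we cannot yet say which route is responsible.

We should hold the guides and first establish where the C reads come from. We will reassign our existing reads to C20 or T20 genes using linked differences that survive bisulfite, ignoring position 20 itself, and examine all base calls and deletions there. Where the genes are distinguishable, C calls on T20 transcripts would point strongly to misreading. We will then spend four libraries on two AlkB-treated samples, each split between no conversion chemistry and a mock treatment that omits bisulfite but keeps the heat and alkali, to see whether processing shifts the calls. If the signal belongs to C20 transcripts and they show no residual m3C signature, the remaining eight libraries can go to the three knockouts and a control in duplicate. Otherwise, we should not base the fellowship on this being an m5C site.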